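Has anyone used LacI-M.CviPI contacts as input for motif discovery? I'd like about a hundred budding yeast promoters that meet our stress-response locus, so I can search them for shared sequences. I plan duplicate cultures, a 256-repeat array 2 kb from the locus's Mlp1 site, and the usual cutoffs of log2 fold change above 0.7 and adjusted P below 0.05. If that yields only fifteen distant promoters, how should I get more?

Your sample is being gathered by something fixed close to an anchor. Such a collector probably has a narrow range of movement, so a small haul may reflect its reach more than the number of things available to collect.

In your case the collector is the array-bound methyltransferase, and the anchor is the nuclear pore at the Mlp1 site. Many real partners could receive too little methylation to stand out. With fifteen sequences you might miss a shared motif altogether, and loosening the cutoffs to reach a hundred would risk filling the search with background.

Get the extra promoters by relocating the viewpoint. Around 2 kb from a pore site, this assay typically returns a few tens of distant contacts or fewer, while 6–9 kb away it can return a hundred or two. Reinsert the same array 7–9 kb from the closest Mlp1 peak, whichever side that is on. Resist going far beyond this, because you would increasingly collect regions unrelated to pores. Keep both thresholds, count reads per nucleosome-depleted region against a strain with enzyme but no array, and run the motif search on the promoters from that new list.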